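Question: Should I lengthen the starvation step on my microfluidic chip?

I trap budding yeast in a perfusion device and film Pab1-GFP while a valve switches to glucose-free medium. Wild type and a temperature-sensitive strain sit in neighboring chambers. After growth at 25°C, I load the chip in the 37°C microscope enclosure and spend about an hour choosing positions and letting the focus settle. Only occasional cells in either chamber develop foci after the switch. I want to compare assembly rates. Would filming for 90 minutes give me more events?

Best answer: Your cells spend an hour at 37°C while you set up the microscope. That much heat can itself suppress the stress granules triggered by glucose withdrawal, whether the yeast sit in a flask or a chip. With wild type suppressed, even a severe mutant defect may be invisible. Longer starvation is a poor remedy, since granules normally appear within about 10 minutes and may be resolving by 30. Reduce the time spent warm instead.

1. Let the enclosure and optics settle using a chip without cells. Prewarm both feeds and check the temperature at the chamber.
2. Keep mid-log cultures at 25°C until everything is ready. Load at that temperature, and use saved stage positions to avoid a long search.
3. Mount the chip and perfuse 37°C glucose medium for about 10 minutes. Any focusing on the warm stage counts toward this time.
4. Switch to warm glucose-free medium, leaving control chambers on glucose. Film the onset and take your main score at 10 minutes, before slow assemblers can catch up.
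5. Run both strains entirely at 25°C as well.
6. Score blind, with 100 or more cells per condition from each of three independent cultures. Induction is the starved percentage with foci minus the fed percentage. A defect appears as a much larger temperature-dependent drop in the mutant, tested as a genotype-by-temperature interaction.

Before comparing strains, run wild type through this program with 0, 10, 20, 30 and 60 minutes of warming, and keep only settings that give nearly unshifted induction. The suggested times come from limited work in rich medium, so they need checking in your device.

Should the allele show no effect, try an hour at a semi-permissive 33°C, which would also give you time to focus. Confirm loss of the protein or its activity before concluding that it is dispensable.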